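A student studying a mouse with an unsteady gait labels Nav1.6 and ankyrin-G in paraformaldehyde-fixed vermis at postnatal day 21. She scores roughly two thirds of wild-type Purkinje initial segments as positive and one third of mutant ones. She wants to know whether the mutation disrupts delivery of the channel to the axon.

**1. Only two thirds of wild-type segments are positive. Why does that matter?**

Almost all should carry Nav1.6 by this age, so her stain is missing channel. Misses caused by paraformaldehyde or a poor antibody can fall unevenly across genotypes, however carefully she matches the slides. She cannot yet infer faulty delivery or even lower levels.

**2. What should she do next?**

She should repeat the staining in brains perfused and postfixed overnight with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, using an antibody that performs well on wild types. Dense granule layer ankyrin-G makes Purkinje segments hard to pick out, so she should co-stain for Kv1.2 in the pinceau around each one. After verifying pinceaux in both genotypes, she calculates the percentage of these segments with Nav1.6 in each animal.

**3. Suppose both genotypes are now almost fully positive. What follows?**

The original deficit probably reflected detection, although she cannot separate the fixative's role from the antibody's. Channel amount could still differ, and sodium current must be tested electrophysiologically.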